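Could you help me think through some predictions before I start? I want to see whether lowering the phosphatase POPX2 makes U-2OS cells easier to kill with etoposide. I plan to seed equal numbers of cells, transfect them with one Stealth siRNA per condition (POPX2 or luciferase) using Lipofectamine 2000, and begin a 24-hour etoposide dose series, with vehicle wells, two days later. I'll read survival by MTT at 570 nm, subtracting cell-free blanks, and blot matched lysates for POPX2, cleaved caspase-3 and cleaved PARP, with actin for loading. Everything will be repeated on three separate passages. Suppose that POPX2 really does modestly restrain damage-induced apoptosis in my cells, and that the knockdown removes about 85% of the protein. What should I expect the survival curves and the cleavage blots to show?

Etoposide traps topoisomerase II on DNA, producing double-strand breaks that activate p53 and, at sufficient doses, caspase-3, which then cleaves PARP. Removing 85% of a protein that restrains this response should push more cells into apoptosis at a given dose. Your treatment runs from 48 to 72 hours after transfection, when knockdown is normally still strong.

With one siRNA, you might wonder whether silencing of unintended transcripts could distort the outcome. To erase or reverse the effect you are assuming, this particular sequence would have to protect against etoposide by at least as much as POPX2 loss sensitises. That is possible, but nothing here points to it, so it does not change the prediction. A second sequence or a rescue belongs to the later task of proving that an observed shift is due to POPX2.

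The size of the difference will depend on dose. With little damage, there is little apoptosis for POPX2 to restrain, and at very toxic doses both groups approach the same floor. MTT also registers growth arrest, which contributes substantially in U-2OS cells over 24 hours, so the blots may show the difference more clearly than the curves.

With each siRNA normalised to its own vehicle wells, expect both survival curves to fall with dose and the POPX2 curve to lie modestly below the luciferase curve. The gap should be widest at intermediate to fairly high doses, with a somewhat lower IC50 if your range reaches half-maximal loss. The blots should show POPX2 at about 15% of control, even actin, and little cleavage in vehicle lanes. After etoposide, cleaved caspase-3 (17 and 19 kDa) and cleaved PARP (89 kDa) should rise in both groups, with moderately stronger bands in the knockdown cells at matched doses.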